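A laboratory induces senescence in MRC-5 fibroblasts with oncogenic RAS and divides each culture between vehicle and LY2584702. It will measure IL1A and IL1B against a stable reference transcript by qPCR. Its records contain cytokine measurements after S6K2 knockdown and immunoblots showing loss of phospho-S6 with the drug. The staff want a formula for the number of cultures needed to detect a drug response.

Each PCR cycle roughly doubles the product, so removing a fraction r of a transcript delays detection by δ = −log2(1 − r) cycles. Subtracting ΔCt values within a culture cancels their shared baseline. If these differences have standard deviation s, their mean across n independent cultures has standard error s/√n.

For 80% power at two-sided α = 0.025 per gene, δ must span 2.24 + 0.84 standard errors. Solving and adding a small-sample allowance gives n ≈ 9.5(s/δ)² + 3.

Because δ is squared, overstating it threefold shrinks the main term ninefold. Neither existing record supplies it. Depleting either S6K lowers cytokines with phospho-S6 nearly intact, while LY2584702 removes that signal and leaves most IL1A and IL1B expression. The blot therefore cannot carry the knockdown effect over to the drug.

Provisionally choose r = 0.2, giving δ = 0.32, and accept that nothing may be detectable. With s = 0.45, this requires 22 cultures, against five for a halving. The 20% is a judgment drawn from one compound in one fibroblast model, so check the response and s in a pilot.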